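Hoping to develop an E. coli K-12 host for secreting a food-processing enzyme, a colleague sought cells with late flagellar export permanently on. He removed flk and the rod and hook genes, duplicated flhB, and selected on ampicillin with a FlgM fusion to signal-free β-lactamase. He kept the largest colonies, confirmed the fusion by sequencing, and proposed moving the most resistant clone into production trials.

Delete fliP from a copy of each candidate, and advance only candidates whose resistance then disappears. Duplicating flhB removes the usual recessive winners and leaves room for prl alleles of secY. These carry the unaltered fusion through Sec, so a correct reporter sequence says little about flagellar export. They could make up about half the clones, although that estimate comes from limited Salmonella evidence. The deletions will show the nonflagellar share in K-12. Check those clones for secY changes.

Go back for the small colonies too, then sequence fliP, fliQ and fliR in the flagellar candidates. Partial pore defects can activate late export without a hook, probably because FliK lingers long enough to act on FlhB. Confirm that removing fliK and, separately, returning flk each shut export off.

This matters for production because such a host has switched by way of an impaired channel. Compare FlgE-Bla and FliK-Bla resistance with the rodless parent's, remembering that normal values do not clear the pore, and measure actual enzyme yield before choosing.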